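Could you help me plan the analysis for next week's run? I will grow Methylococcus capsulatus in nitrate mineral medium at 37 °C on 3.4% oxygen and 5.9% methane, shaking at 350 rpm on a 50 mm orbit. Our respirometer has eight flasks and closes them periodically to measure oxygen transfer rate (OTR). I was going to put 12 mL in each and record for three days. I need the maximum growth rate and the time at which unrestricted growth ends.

Take both numbers from a plot of ln(OTR) against time. Under your conditions, the rise begins slowing about six to nine hours before the plateau. Treating the plateau as the endpoint would give you a late time and a low growth rate.

1. Replace the single volume with duplicate fills of 5, 10, 15 and 20 mL. Align their exponential phases if the lags differ.

2. Calculate each oxygen ceiling as kLa × C*, the transfer coefficient times oxygen saturation under your feed. Use a shake-flask correlation covering osmolality, speed, orbit, flask diameter and fill, and expect plateaus 1–2 mmol/L/h below its prediction.

3. Accept oxygen transfer limitation if larger fills slow earlier and plateau lower, near those ceilings, with methane uptake well below its own transfer capacity.

4. If every fill bends alike, vary nitrate and see whether the bend moves. Rounding alone does not establish a shortage.

For each flask, fit only the first straight rise after the lag. Report its slope as the growth rate, and the departure from it as the end of unrestricted growth.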